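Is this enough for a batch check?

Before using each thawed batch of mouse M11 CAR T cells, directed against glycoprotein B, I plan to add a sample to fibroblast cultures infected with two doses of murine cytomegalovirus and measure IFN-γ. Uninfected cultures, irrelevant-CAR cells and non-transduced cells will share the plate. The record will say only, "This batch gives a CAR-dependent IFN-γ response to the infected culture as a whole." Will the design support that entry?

IFN-γ accumulates in these wells as T cells encounter glycoprotein B, which is present on infected fibroblasts and on the virus they release. Mouse M11 cells can respond to either in vitro, and the assay collects all the output together. That becomes a problem when someone takes a rise with infection dose as proof that the infected cells themselves were recognised. Such a claim needs separate support, such as surface staining with specific lysis.

Your entry refers to the infected culture as a whole. It is equally true if the stimulus is the fibroblasts, the particles or any mixture, so separating them could not change what you record.

Your controls cover what you do claim. Uninfected cultures show whether the response requires infection, and the two control T cell populations show whether it requires M11. You need no purified virions or killing assay for this purpose. Run the plate as planned, and make the entry whenever M11 cells on infected cultures are clearly above those controls.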